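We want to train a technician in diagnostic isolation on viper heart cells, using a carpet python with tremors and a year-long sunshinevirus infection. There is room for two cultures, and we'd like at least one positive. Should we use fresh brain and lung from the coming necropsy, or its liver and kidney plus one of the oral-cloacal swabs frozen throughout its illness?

Your first pairing selects organs for being visibly affected. After so long, that is weak evidence of viable virus, since harm can linger after its trigger has dwindled, and some may be inflicted by immunity.

With persistent sunshinevirus, python brain is reliably abnormal under the microscope but disappointing in culture, and lung grows no better. Your trainee could do everything correctly and appear to have failed. Swabs, liver and kidney have the better record, though it is a short one.

Choose the second pairing. Test the stored swabs by qPCR, making sure to include the first seven months, when loads tend to be higher. Have your technician vortex and clarify the strongest, filter it at 0.45 µm, and culture it with antibacterial and antifungal agents. For the other culture, pool the liver and kidney, homogenise and clarify.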